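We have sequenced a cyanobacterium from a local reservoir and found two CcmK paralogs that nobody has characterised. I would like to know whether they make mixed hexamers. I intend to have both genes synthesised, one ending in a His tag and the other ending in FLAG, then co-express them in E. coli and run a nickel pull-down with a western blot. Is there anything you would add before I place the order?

Order each gene tagged at either end, because a single arrangement can hide association. Synechocystis CcmK4 appears to be proteolysed when tagged C-terminally, and same-end tags weaken its signal with CcmK3, so that pair needs N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. Your proteins may differ. Co-express all four position combinations in parallel, even if one subunit is insoluble alone. Include His-tagged bait with FLAG-tagged bait as the benchmark for efficient mixing. Commit to the arrangement giving intact, plentiful bait and the strongest partner band, and never interpret a blank lane without checking bait recovery.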